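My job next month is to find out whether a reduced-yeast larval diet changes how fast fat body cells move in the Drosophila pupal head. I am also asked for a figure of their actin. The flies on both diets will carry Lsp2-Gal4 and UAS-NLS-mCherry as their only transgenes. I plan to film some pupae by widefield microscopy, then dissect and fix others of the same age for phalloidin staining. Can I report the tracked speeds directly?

I will take the speeds straight from the mCherry nuclei and compare the diets with one average per pupa. That is the usual analysis, and it suits these flies.

I would need more if the moving cells contained an actin-binding probe. In pupal fat body, GMA-GFP and Utrophin-GFP can change migration speed even when their labelling looks excellent. For live actin and speed together, I would choose LifeAct-GFP and compare an unchecked line with reporter-free siblings before quoting any numbers.

But my transgene list has just a driver and a nuclear marker. The only actin probe in the project is phalloidin, which goes onto fixed tissue from separate animals. It cannot affect the movement I film. My cells are already the reporter-free ones that such a check would use as its reference.

So the work runs as follows.

1. I raise both diet groups at 25°C and collect white prepupae to time their development.
2. At 16 hours after puparium formation, I start filming, with one frame every 5 minutes for 3 hours.
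3. I stay in the head for both groups, since abdominal cells are slower. I also keep the interval identical, since longer gaps lower the measured speed.
4. I track nuclei automatically, correct or delete faulty tracks, and retain those lasting 1.5–3 hours.
5. I divide each track's path length by its duration, average within each pupa, and calculate the difference between diets with a confidence interval.
6. I fix and stain the other pupae side by side and image both groups with the same settings.

The stained tissue will show actin organization at one moment, which is all the figure needs. There is no reason to add a live actin label or an extra control cross. I will go ahead as planned and report the values as two-dimensional nuclear speeds.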